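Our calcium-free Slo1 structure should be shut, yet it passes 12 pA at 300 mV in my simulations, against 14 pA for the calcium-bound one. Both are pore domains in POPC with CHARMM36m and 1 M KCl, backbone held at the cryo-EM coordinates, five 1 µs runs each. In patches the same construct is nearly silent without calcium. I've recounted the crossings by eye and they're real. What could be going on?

My best bet is that your backbone restraints are keeping the calcium-free pore too wet. Slo1 has no tight bundle crossing in the calcium-free structures, and a leading explanation for closure is that the deep pore dewets. If it stays hydrated, it is wide enough to conduct.

I'd consider these causes in order:

1. Drying can require the S6 helices to move slightly together and turn hydrophobic side chains inward, so free side chains alone aren't enough. Remove all protein position restraints and run at least 200 ns at 0 mV, until cavity water and distances between opposite helices plateau.

2. Lipid tails entering between the S6 helices could promote drying or block the pore, though their physiological role is unsettled. Model lipids where your map supports them, and check that your builder didn't delete them. Watch for stray ones after release, as they can dry an open pore or collapse a closed one.

3. The field and salt are less likely to be wetting the pore, but check hydration at 150 mV in 150 mM KCl. Strong depolarisation also opens real Slo1 without calcium, so check which voltages your patches covered.

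The quickest test is to count deep-pore waters in your existing runs, then compare restrained and released systems at 0 and 300 mV, with three runs of about 500 ns each at the same salt concentration. Drying on release implicates the restraints, while drying only at 0 mV implicates the field. Treat the calcium-bound pore identically, as it should stay wet. Then repeat your five 1 µs runs unrestrained. Look for hydration and current well below the open control, since a cavity can stop conducting without emptying.

Check that any compaction is modest, reproducible and leaves the tetramer intact. Report the deposited and relaxed conformations separately, as the relaxed one may not be the physiological closed state.

If everything remains hydrated, move to the full-length channel, and check S6 side-chain placement and sensitivity to the water model. The structure could also be an intermediate, since removing calcium doesn't guarantee a closed pore.

Your open current corresponds to only 47 pS, well below the experimental 250 to 300 pS. Fixed-charge force fields often underestimate filter conduction, so a slow filter could mask differences at the gate. Compare cavity K+ free energy profiles as well.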